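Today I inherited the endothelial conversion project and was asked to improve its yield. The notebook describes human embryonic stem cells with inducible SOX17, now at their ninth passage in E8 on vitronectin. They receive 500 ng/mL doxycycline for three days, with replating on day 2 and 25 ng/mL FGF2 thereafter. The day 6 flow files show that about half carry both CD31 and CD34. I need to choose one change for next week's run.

Purity after SOX17/FGF2 programming depends partly on the medium the stem cells lived in before induction. Had these come from mTeSR1, I would first give them several passages in albumin-free E8. They have already had nine, so that explanation is out, and I can troubleshoot the induction as usual. Three days of doxycycline is short, since conversion needs at least four to five. I will extend it to five, leave everything else alone, and compare CD31/CD34 staining with a three-day well harvested on the same day.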